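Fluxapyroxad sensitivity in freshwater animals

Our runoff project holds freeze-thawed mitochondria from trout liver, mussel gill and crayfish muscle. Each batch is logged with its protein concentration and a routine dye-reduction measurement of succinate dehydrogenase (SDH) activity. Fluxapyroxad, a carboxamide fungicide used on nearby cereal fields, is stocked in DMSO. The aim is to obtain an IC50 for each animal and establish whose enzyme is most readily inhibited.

1. Measure succinate:cytochrome c reductase, and add no quinone. This is the critical choice. The usual dye assay supplies decylubiquinone, which competes for the fungicide's binding site and raises the IC50, not necessarily equally in all three animals. The membranes already contain the quinone this reaction needs.

2. Prepare 25 mM phosphate, pH 7.4, containing 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Cyanide prevents cytochrome c reoxidation, and rotenone blocks complex I. Omit antimycin, since the signal passes through complex III.

3. Load similar uninhibited SDH activity from every batch. Loading by protein can leave activities unequal, which shifts the IC50.

4. Incubate with succinate first and fluxapyroxad second. Cover nanomolar to several hundred micromolar, within solubility, because species may differ more than a hundredfold. Give all cuvettes equal DMSO, which slows respiratory enzymes.

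5. Add 40 µM oxidized cytochrome c and record the increase at 550 nm. Deduct the rate with 20 mM malonate to remove reduction unrelated to SDH.

6. Fit v/v0 = 1/(1 + ([I]/IC50)^h), taking v0 from the vehicle cuvette and letting the slope h vary.

7. Run a second titration for each animal on 20 mM glycerol-3-phosphate. This substrate reaches endogenous quinone and complex III without SDH, so a much higher IC50, typically beyond tenfold, assigns the first result to SDH.

8. If that route slows, locate the block by assaying glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter is only indicative because it needs added quinol. Where a control IC50 lies near the succinate IC50, record that both complexes may contribute.

9. Supplement a partly inhibited reaction and its vehicle control with 80 µM decylubiquinone. Competition should lower percent inhibition, although by how much is not well established for SDH.

10. Report the values as pathway IC50s under these conditions, since they measure neither binding nor animal toxicity. Switch to a defined quinone titration for Ki, for purified enzyme, or when complex III is faulty or the more sensitive target.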